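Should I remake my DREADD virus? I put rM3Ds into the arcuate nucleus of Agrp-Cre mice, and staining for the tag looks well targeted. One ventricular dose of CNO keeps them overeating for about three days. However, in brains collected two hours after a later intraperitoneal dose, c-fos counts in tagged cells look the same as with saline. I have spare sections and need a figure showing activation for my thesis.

Your receptor, rM3Ds, signals through Gs. In AgRP neurons, that pathway can phosphorylate CREB and prolong feeding without the c-fos rise that Gq produces, so keep the virus.

Stain your spare sections for phospho-CREB. For every mouse, divide double-positive cells by all tagged cells and multiply by 100. Compare CNO with saline, and add reporter-only mice given CNO. The animals must have been fed, since fasting also raises phospho-CREB. Use this difference and its variability to size further cohorts.

This pattern rests on sparse evidence, so report both markers for your construct.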